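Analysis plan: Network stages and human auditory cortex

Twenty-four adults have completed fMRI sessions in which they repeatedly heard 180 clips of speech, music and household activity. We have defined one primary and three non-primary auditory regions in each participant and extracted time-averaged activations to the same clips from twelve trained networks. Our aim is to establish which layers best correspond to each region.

Because resampling one metric cannot expose dependence on that metric, layers will be assigned twice.

Cross-validated voxelwise ridge regression, which reweights units, will be scored as held-out r² divided by the product of measured and predicted reliabilities. Each participant's region will receive its voxels' median best layer. Representational similarity analysis, which does not reweight, will select the layer whose pairwise dissimilarities (1 − Pearson r) best match the region's by Spearman correlation. That choice will be scored on held-out clips against a leave-one-participant-out ceiling.

For networks outpredicting a spectrotemporal filterbank, we will average depth, (index − 1)/(layer count − 1), over participants.

The decisive analysis will correlate depths across network-region pairs, both between metrics and between participant halves within each metric. Poor split-half agreement will indicate noise. Strong split-half agreement with much weaker between-metric agreement will indicate metric dependence.

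Regional ordering will be plotted and tested under each metric with paired signed-rank tests across networks, and must vanish after within-layer weight permutation. Disputed layers will carry their metric's name. Our conclusion will contain only what both metrics support, even if that is the ordering alone.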